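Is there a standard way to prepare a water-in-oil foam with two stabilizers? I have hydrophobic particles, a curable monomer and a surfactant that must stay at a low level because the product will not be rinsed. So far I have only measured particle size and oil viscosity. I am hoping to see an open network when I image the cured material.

The usual approach puts both stabilizers in the oil first, which can keep a stable emulsion from forming. Saving a low surfactant dose until the end has its own drawback, as the pores may stay shut.

Start with particles alone and split your water three ways. Once two portions are incorporated, add the surfactant diluted in monomer, then the last portion. Emulsify by shaking, because centrifugal mixers that handle surfactant recipes can fail with particles. This hasn't worked for everyone, so run matched surfactant-first and surfactant-last controls and examine the fractured foams for openings.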